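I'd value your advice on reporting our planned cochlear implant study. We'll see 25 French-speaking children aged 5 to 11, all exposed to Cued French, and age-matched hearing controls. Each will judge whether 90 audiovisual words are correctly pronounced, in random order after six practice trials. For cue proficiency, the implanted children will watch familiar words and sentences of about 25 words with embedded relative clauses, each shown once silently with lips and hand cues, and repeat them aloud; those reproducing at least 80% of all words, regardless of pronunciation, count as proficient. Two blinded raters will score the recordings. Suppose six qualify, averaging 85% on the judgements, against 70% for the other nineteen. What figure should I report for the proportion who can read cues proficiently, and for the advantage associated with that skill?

The sentence length is what stops me. Repeating about 25 words with embedded relative clauses after one presentation is a heavy test of memory and grammar. Could it still be easy enough that only cue reading limits the score? I don't think so at these ages. Many hearing five- to seven-year-olds would fail with perfectly audible speech, and implanted children often have additional difficulty with complex syntax. Because you pool all words, even a few sentences could dominate the score. A child could decode every cue and still miss 80%, and neither lenient pronunciation scoring nor blinded raters would fix that.

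So I wouldn't report either figure as a measure of cue skill. You can say that 6 of 25 (24%) passed this repetition task and scored 15 percentage points higher on the judgements. But 24% probably undercounts proficient cue readers, and the six are likely to be older or stronger in language and memory, which would itself help them spot mispronunciations. That could produce some or all of the gap. Your hearing controls can't separate these explanations within the implanted group.

Since you haven't started, I'd switch to single familiar words and short pseudowords, presented silently with and without hand cues. The gain over lipreading alone gives a much more direct measure of cue reading. Then relate that continuous score to judgement accuracy, allowing for age and, as far as 25 children permit, vocabulary and memory span.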